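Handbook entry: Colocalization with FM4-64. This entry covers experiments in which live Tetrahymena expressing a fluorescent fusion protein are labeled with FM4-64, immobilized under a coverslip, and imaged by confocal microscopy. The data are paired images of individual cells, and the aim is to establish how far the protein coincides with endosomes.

These images come from mounted cells, which can gradually develop apparent multivesicular phagosomes, particularly in polyethylene oxide. The bodies accumulate FM4-64 and can pass for endosomes.

1. Image promptly and remount often, because affected cells become commoner as slides age.
2. Focus through each cell in the dye channel alone, looking for phagosome-sized bodies enclosing smaller vesicles, because transmitted light is an insufficient check.
3. Capture and quantify only cells with few or none, because masking the bodies could leave other disturbed trafficking in your data.
4. Record rejections and mounting times, so that you can detect drift.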